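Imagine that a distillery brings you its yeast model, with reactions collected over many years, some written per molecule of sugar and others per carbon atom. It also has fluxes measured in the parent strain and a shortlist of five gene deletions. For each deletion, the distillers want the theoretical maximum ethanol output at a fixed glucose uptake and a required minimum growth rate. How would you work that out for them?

Set the objective to maximize ethanol export, and run ordinary flux balance analysis. Impose steady state, the glucose uptake and the growth floor, shut the deleted gene's reactions, and solve.

Should those mixed conventions worry you? They would if you were summing over fluxes, say to find the mutant nearest its parent. Each equation's scale would then become a hidden weight, and you would compare metabolite turnovers instead. But our distillers asked for the maximum of one flux. Equivalent equations with matching bounds permit exactly the same ethanol output, so report it as it stands.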